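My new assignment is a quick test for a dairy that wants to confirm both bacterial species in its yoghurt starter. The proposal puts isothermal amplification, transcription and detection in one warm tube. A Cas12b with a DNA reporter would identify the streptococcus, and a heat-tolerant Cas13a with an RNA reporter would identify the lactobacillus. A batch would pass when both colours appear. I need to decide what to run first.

Could the streptococcus alone pass a batch? My guess is that it could, since activated AapCas12b cuts many RNA reporters, although labs get conflicting results in shared tubes. I'll give our complete mix only streptococcal target, beside a blank, and repeat without Cas13a if the RNA colour appears.

AapCas12b spares poly(U), making HheCas13a with poly(U) my fallback partner for it. Any TccCas13a would become an internal control, meaningful only in streptococcus-negative samples. If the stray colour outlasts Cas13a's removal, I'll switch and verify HheCas13a's one-pot signal. If it never appears, I'll keep the proposal.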